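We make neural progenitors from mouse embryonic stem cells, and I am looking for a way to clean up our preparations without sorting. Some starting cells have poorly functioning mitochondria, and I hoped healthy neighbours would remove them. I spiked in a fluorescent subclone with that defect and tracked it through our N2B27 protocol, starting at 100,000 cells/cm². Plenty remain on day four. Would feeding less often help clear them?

Defective stem cells can survive differentiation by running an amino acid starvation response, so scarcity tends to keep them alive. Healthy neighbours appear to make them take up more proline, which silences the response's effector, ATF4, and kills them. Skipping feeds would probably preserve the cells you want gone.

Your most useful change is to plate fewer cells. Try 20,000 total cells/cm², bracketed by twofold steps, and renew a fixed volume of medium with roughly 0.2 mM proline every day. Avoid loading it with extra proline, since another 0.5 mM can kill healthy cells too.

Grow each population separately at the same total densities. On days three and four, divide the subclone's count by the number seeded. Clearance is one minus the ratio of its expansion in the mixture to its expansion alone. Adopt the density with the best clearance that still gives healthy monocultures and good progenitors.

Evidence for the density effect is narrow and differs among laboratories. Check it against your current protocol before relying on it for purification.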